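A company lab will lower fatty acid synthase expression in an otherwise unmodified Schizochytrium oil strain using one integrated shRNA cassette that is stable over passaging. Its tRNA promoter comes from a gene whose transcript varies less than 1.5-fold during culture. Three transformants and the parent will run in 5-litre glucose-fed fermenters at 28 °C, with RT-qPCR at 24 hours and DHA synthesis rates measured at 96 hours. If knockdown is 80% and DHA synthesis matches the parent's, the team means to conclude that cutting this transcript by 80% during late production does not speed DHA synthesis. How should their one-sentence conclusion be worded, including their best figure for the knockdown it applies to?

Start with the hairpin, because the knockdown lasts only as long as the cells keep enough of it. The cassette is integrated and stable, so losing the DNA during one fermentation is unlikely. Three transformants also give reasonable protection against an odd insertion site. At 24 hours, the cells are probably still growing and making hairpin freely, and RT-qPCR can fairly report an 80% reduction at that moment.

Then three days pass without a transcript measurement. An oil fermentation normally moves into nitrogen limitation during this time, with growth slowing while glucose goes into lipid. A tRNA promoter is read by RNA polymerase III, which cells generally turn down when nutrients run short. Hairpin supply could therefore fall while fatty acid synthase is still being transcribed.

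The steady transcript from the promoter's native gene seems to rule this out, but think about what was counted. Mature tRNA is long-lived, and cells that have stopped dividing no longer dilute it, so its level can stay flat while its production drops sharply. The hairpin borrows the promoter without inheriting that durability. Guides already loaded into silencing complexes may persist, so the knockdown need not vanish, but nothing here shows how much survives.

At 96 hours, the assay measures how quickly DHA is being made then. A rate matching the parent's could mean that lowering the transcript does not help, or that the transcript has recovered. Suppose the transcript had crept back from a fifth of the parent's level to two fifths. The cells would hold twice as much message as the team believed, and an 80% cut in late production would never have been tested. So should the team expect such a recovery, or merely allow that it could happen?

The argument about hairpin supply leans towards recovery, but cannot show that it occurs or how far it goes. That knowledge comes only from experiment in Schizochytrium, where, on the sparse data so far, hairpin silencing does tend to be weaker on day four than on day one, despite a steady-looking promoter. The organism lacks the RNA-dependent RNA polymerase that amplifies silencing elsewhere, which may contribute, though the cause is not established. Taking off about twenty points is a rough allowance, much less secure than the direction of the change.

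Write: "DHA synthesis at 96 hours matched the parent's when fatty acid synthase knockdown had probably fallen to about 60%, from 80% measured at 24 hours." To guard against misjudging the decline, run the same RT-qPCR on the 96-hour cells and update the figure.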